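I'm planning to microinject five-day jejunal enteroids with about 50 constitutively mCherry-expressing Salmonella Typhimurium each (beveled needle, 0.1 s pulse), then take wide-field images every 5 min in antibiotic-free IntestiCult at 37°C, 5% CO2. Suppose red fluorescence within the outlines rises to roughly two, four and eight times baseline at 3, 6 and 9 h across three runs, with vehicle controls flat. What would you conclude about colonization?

Let's follow the red signal from the needle. We put in about 50 bacteria, they make mCherry, and the camera sums the light within each outline. Could puncture damage or accumulating debris supply that light? It would have to add seven times the starting signal, yet our vehicle controls were punctured too and stay flat. Infection could cause extra cell death, but its weak red autofluorescence is unlikely to produce repeated doublings.

Next, we ask where the bacteria could go. Some may leak out and grow in the antibiotic-free surroundings, and wide-field imaging collects light from above and below. To dominate our measurement, though, that growth should produce obvious colonies along the needle track or haze beyond the outlines, which we can check in the existing images.

Finally, mCherry takes time to mature and can outlast a dead bacterium, so brightness only approximates viable numbers. Maturation of the injected protein would level off early, well short of nine hours of exponential increase.

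We can conclude that Salmonella reproducibly colonizes and multiplies in the enteroids over nine hours, with fluorescence doubling about every three hours. That signal includes both luminal and any intracellular bacteria.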